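Try more salt before blaming nutrients when Halomonas fails in LB

Expect about a fifth of Halomonas strains to fail in LB at their recommended NaCl concentration, mostly Marine Broth strains listed at 5% or less. Raising NaCl alone to 8% rescues about three quarters of these low-salt failures. Copying the recommended concentration therefore makes usable strains appear to need special media, so start at 8%.

The rescued strains need more NaCl in LB, rather than an indispensable nutrient that LB lacks. Why they need more is unknown. LB and Marine Broth at equal NaCl are not a like-for-like comparison, because total salinity, other sea salts, organic nutrients and pH can all differ.

1. Prepare LB with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, counting any salt in premixed powder. This suits about four fifths of strains.
2. Incubate at 28 °C or 37 °C, whichever is nearer the recommended temperature.
3. Preculture in the test medium, with the original medium as a viability control. Allow 14 days from frozen stock before scoring failure, since about a fifth of strains show no overnight growth. Direct revival is workable, but not shown to be better than transferring growing cells.
4. If growth is poor or absent, fall back to 20 g total NaCl per litre. Together, the two levels cover roughly 95% of strains.
5. Confirm growth by subculturing in the same medium, starting at OD600 0.05 against a matching blank. Record the base medium and NaCl concentration together.

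Strains that fail at both levels may need a Marine Broth component or may simply revive poorly in LB. To check these strains, inoculate washed cells from one growing Marine Broth culture into Marine Broth and LB at recommended, 2% and 8% NaCl, and follow them for up to 14 days. Adopt an LB that works, or otherwise keep Marine Broth and test sea salts, magnesium and pH separately.

Claim a mineral or nutrient requirement only if adding that component restores growth.

This advice holds for culture-collection Halomonas, judged mainly by microplate turbidity, so check before relying on it in other genera. Most strains still grow in LB at their recommended NaCl, and an established lower-salt recipe remains reasonable, especially where corrosion or transformation efficiency matters. For strains that grow at both 2% and 8%, expect similar average growth rates but a maximum OD600 averaging about a quarter higher at 8%, with wide variation between strains. Intermediate salt levels might also work.

By default, move Halomonas into LB with 8% total NaCl, even when the strain is listed as preferring low salt.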